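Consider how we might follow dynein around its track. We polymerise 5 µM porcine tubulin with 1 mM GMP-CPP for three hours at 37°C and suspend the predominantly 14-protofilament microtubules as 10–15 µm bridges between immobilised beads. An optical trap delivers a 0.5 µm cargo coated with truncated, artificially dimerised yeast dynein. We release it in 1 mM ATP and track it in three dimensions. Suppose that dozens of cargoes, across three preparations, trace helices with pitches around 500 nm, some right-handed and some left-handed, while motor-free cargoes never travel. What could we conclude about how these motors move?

We would read these helices as dynein stepping sideways across protofilaments, in either direction, as it advances. Could the track itself produce them? Protofilaments in a 14-protofilament microtubule wind around its axis, so even a motor following one faithfully would spiral. However, that supertwist has a single handedness and a pitch of roughly 6–8 µm. Our helices are more than ten times tighter and turn both ways, so it cannot explain them. Motor-free cargoes never travel, which ties the movement to dynein. We therefore conclude that teams of these motors switch protofilaments and can sustain either a leftward or a rightward bias while moving along the microtubule.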